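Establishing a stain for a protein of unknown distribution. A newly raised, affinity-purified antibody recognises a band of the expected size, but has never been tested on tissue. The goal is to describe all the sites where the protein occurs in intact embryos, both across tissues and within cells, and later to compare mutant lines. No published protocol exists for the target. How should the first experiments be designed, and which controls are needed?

Start with a small fixation comparison on wild-type and null embryos, since signal lost in the null is your best evidence of specificity. Across several stages, try 4% PFA with 0.1 to 0.5% Triton, PFA with heat retrieval, and methanol/DMSO. Titrate around 0.5, 2 and 10 µg/ml overnight at 4°C, then image by confocal with a far-red secondary and nuclear and membrane markers. Conjugated secondaries can miss sparse pools, so compare with tyramide amplification, which is more sensitive but nonlinear.

Include unstained, no-primary and matched IgG controls for both methods, plus an established antibody against a deep tissue. Cryosections will expose sites missed through poor penetration.

Without a null, use knockdown, an independent antibody or a tagged knock-in, supported by in situ hybridisation. Peptide blocking alone cannot establish specificity.

For mutant comparisons, choose detection that shows the faintest relevant compartment in wild type, or you'll miss losses there. Stain siblings in one tube, image identically and genotype afterwards.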